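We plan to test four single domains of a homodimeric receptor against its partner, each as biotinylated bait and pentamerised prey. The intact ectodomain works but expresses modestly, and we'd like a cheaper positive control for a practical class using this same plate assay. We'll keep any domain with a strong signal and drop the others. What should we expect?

You are discarding pieces of a dimer on the strength of one assay, which can mislead when a blank is taken to mean that the site is absent. A domain can fail in both plate orientations yet bind with roughly intact affinity by surface plasmon resonance, possibly because it pairs up again on the chip.

That may happen here, but it cannot change your choice. You need something that gives students a signal on this very plate, and a domain that binds only on a chip is no use to them.

You may get one good domain, or none. Run the screen as written, and keep a fragment that expresses well and signals clearly above background. If none does, carry on with the intact ectodomain.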